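What else goes into the tube when you pipette a sample? In rapid Nanopore library preparation, adding more DNA extract also adds more elution buffer. One such buffer reportedly inhibits the reaction, possibly through its azide, so reaching the recommended DNA mass can give a poorer library.

Or take detergents extracted from seawater and measured with dyes. Pool the extracts, and negatively charged detergents hide positively charged ones, probably by pairing with them and excluding the dye. The chemistry differs, but each time a fellow passenger makes the measurement fall short.

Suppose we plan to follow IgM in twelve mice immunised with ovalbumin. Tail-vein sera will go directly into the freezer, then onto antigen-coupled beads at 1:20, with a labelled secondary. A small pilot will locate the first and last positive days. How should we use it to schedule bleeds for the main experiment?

Notice that the schedule rests on the faintest readings, taken in unpurified material. IgM is our hidden detergent, and its fellow passenger is complement, which survives freezing and probably blocks the secondary's access. The peak may look convincing while both tails disappear. We would then start bleeding too late and stop too soon.

Complement can lower these signals two- to tenfold. Unlike the library, we cannot simply use less sample, because weak IgM may stay invisible at every dilution. Results vary between laboratories, so make the pilot a test. Split early, peak, late and negative sera, and heat half of each at 56°C for 30 minutes. Run both halves from 1:20 to 1:160, with separate cutoffs for each treatment and dilution, drawn from about 25 negatives. If heating widens the positive window, schedule bleeds just beyond its edges and heat the whole time course alike.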